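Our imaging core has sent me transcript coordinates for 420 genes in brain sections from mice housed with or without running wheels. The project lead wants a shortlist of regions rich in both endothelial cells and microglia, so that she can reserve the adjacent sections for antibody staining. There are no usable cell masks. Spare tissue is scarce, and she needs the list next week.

Her shortlist depends on whether my maps really represent those two cell types. I can get signatures without masks by binning the molecules and applying independent component analysis (ICA). Bins of 10 µm are tempting for such small cells, but they hold sparse fragments, and I could end up selecting regions from one gene's distribution. ICA separates mixtures, so even at 40 µm scattered cells can get their own multigene components. That figure rests on little evidence, and I should establish the width here.

First I'll build grids at 10, 20, 30, 40, 60 and 90 µm and exclude bins containing fewer than five transcripts. Each matrix gets sctransform normalization, with no genes removed, followed by FastICA with about 100 components. I can merge extras later, whereas too few would leave signals fused. I'll set signs so that each component's most extreme weight is positive and require kurtosis above 3. Kurtosis is only a filter, since it climbs as bins shrink even when meaning is being lost.

Next comes the step that matters most. Within every component, I'll calculate z = (loading − mean loading)/standard deviation of loadings and count genes with |z| ≥ 3 as contributors. Two curves go on a plot against width: the fraction of components with exactly one contributor, and the fraction with no more than three. I'll take a width safely on the larger side of their steep rise, yet fine enough to distinguish the regions she might stain.

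Then I'll label components from their genes and maps, checking that the endothelial and microglial ones each carry several consistent markers. I'll combine duplicates and remove artifacts, unreadable signals and anything limited to a few bins. Clustering the remainder gives candidate regions. Since clusters may be neighborhoods, I'll rank them using the two cell types' component weights. If she later wants cell counts, we will need segmentation.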